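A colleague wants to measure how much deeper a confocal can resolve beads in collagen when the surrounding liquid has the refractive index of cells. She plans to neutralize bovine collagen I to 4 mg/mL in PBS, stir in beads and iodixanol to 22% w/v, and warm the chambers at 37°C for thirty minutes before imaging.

Expect those chambers to hold liquid, since even 3% iodixanol prevents this collagen from setting on that schedule. Covalent crosslinking is workable where premixing is essential, but she can add iodixanol later. She should gel the collagen without it, then try an isotonic 22% overlay, changed two or three times, allowing roughly an hour for 1 mm. Soaking might disturb fibrils, so she should commit her chambers once a soaked spare withstands tilting as well as an untreated gel for a full session.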